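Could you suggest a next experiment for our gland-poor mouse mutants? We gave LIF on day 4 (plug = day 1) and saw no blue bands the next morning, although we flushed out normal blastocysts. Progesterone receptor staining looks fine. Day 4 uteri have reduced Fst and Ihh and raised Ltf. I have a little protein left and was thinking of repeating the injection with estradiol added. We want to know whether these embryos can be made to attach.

A uterus that responds weakly to progesterone can become receptive late, so day 4 LIF may arrive before it can work, even with estradiol. Check whether your markers reach day 4 control levels on day 5, since this lag is known from only one line. If they do, give 50 µg LIF intraperitoneally at 09:00 on day 5 and score blue bands on day 6 beside vehicle-treated mutants. If they never recover, waiting is unlikely to help. Should embryos attach but decidualize poorly, induce diapause in both genotypes to test longer progesterone priming.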